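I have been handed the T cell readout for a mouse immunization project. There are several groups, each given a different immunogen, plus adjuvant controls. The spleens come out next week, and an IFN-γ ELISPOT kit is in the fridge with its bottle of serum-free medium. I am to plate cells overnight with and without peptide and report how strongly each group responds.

My answer will be matching-peptide spots minus no-peptide spots, so I need blanks I can trust. Serum-free medium can still contain proteins, and one immunogen might prime cells that react to an ingredient. That group would look activated in vivo while the others stayed clean. Subtraction could also remove real responders if they recognize both medium and peptide.

Before adopting that bottle, I will split every spleen between it and base RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin. This supports splenocytes for up to 24 hours without serum, albumin or substitutes. In each medium, I will plate 400,000 cells per well with no peptide, irrelevant peptide or matching peptide at 20 µg/mL. Spare cells get frozen.

If background collapses only in RPMI and the specific response survives, I will use RPMI for everyone. If both collapse, I will check viability and a positive control. Background in both media would make in vivo activation more plausible, though unproven. Evidence for this artifact is thin, so my own comparison must decide.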